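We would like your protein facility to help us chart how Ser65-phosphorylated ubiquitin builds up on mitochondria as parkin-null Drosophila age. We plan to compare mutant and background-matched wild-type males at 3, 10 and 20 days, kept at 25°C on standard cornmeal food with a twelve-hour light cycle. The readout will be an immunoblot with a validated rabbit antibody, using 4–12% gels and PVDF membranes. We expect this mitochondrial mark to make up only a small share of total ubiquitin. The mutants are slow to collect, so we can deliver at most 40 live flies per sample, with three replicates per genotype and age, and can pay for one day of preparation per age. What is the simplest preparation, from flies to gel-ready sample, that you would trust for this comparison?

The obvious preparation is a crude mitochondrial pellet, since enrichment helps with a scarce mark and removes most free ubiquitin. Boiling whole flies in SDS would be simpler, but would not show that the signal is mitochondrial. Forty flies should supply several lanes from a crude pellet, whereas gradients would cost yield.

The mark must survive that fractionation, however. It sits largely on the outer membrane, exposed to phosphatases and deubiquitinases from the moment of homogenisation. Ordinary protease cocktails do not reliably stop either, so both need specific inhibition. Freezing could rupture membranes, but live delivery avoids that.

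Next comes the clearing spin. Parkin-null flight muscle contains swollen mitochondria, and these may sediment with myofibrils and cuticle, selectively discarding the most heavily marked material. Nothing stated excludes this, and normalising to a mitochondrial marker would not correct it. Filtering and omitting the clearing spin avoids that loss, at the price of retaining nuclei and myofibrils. Even then, fragments of ruptured mitochondria could remain in the discarded supernatant. Is any fraction worth that risk? The size of these losses is unknown, but they could vary with both genotype and age, the very things being compared. A phosphospecific antibody does not need unmodified ubiquitin removed, and PINK1 makes the mark chiefly on mitochondria, so total signal is a reasonable proxy, although it cannot prove location.

The recommended preparation is therefore whole-fly lysate, solubilised before anything is discarded. Snap-freeze each set of 40 flies, grind them, and homogenise directly in 400 µL of hot Tris-buffered 2% SDS, which also inactivates phosphatases and deubiquitinases. Heat at 95°C for five minutes, shear the DNA, and clear at 16,000 g for ten minutes at room temperature. Measure protein by BCA, add reducing sample buffer, and freeze aliquots. Load 30 µg and normalise the whole smear to total protein.

As one precaution, run all ages and both genotypes of each replicate on the same blot. A mutant excess is likely, because PINK1 remains while clearance is impaired. Its course with age is less certain, and young wild types may fall below detection.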